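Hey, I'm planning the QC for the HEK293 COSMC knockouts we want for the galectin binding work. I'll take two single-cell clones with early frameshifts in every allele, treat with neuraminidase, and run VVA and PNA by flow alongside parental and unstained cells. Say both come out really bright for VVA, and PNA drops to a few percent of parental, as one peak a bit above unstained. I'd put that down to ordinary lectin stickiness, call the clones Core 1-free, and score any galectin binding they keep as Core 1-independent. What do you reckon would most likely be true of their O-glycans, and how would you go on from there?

Early frameshifts in every allele make functional Cosmc unlikely, and bright VVA would confirm abundant Tn antigen. A single PNA peak argues against contaminating parental cells, while agreement between two clones makes a clonal oddity unlikely. The remaining issue is whether a low signal across the whole population means no Core 1 or a little.

Treating a COSMC knockout as Core 1-free assumes that T-synthase cannot work at all without its chaperone. Yet C1GALT1 is intact and still being translated. Most of the protein should misfold and be degraded, but a small fraction folding unaided could reach the Golgi, where acceptor is plentiful. That would produce exactly this uniform, weak PNA signal. VVA would be bright either way.

Stickiness remains possible, as does weak PNA binding to other terminal galactoses exposed by neuraminidase on glycolipids or N-glycans. Unstained cells cannot distinguish these explanations, because they measure only autofluorescence. Nor does a few percent of parental fluorescence translate directly into glycan abundance, since lectin binding depends on ligand density. The distinction matters because galectins can bind multivalently, so a small amount of Core 1 or its Core 2 extension could contribute disproportionately, even though N-glycans probably explain much of the retained binding.

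The clones most likely carry predominantly Tn, with some sialyl-Tn and a small, real remnant of Core 1 structures, probably largely sialylated. Confidence is high for the truncation and moderate for the remnant, which is enough to call them Core 1-depleted for now.

The next step is to knock out C1GALT1 itself, ideally in one of these clones, and compare PNA and galectin binding under identical treatment. A further fall in PNA would reveal residual Core 1, whereas no change would support background binding. Only galectin binding that survives loss of the enzyme should be scored as Core 1-independent.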